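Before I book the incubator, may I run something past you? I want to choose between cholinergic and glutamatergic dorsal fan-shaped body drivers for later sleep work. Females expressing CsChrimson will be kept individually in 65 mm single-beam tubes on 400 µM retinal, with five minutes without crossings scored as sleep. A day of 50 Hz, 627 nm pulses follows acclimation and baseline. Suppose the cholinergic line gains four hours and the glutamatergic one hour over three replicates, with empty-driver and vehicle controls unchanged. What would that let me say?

Let's start with what we subtract. Each fly has its own baseline, the empty driver covers light and retinal, and vehicle covers the genotype under illumination. A single beam overestimates sleep in all of them, and that error cancels as long as waking behaviour stays similar. But only the experimental flies have these neurons driven, so if activation makes them groom, feed or stand still, the controls won't remove it.

How much would we need? To erase the ranking, the cholinergic flies would need three more hours of misclassified waking than the glutamatergic flies, all within stretches of at least five minutes without a crossing. Ordinary grooming and feeding come in short bouts, usually mixed with walking, so they could inflate the gain but are unlikely to supply that much. We would need a sustained induced behaviour or motor impairment. That is possible at 50 Hz, but nothing here points to it, and a short video would expose it.

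The two drivers also differ in more than transmitter. They may label different numbers of cells, express CsChrimson at different levels, or include ventral nerve cord neurons. That could account for much of the gap, so it limits what we attribute to transmitter identity or to the fan-shaped body itself, although the comparison of the lines as tools still holds.

So we could say that, in females under this protocol, activating the cholinergic line increases beam-defined sleep by about three hours more than activating the glutamatergic line, making it the better candidate. We couldn't say that acetylcholine causes the effect or that the glutamatergic cells are unimportant. Book the incubator, and before building on the winner, film a subset, confirm that quiet flies are harder to rouse but wake to a strong stimulus, and check expression in the brain and nerve cord.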